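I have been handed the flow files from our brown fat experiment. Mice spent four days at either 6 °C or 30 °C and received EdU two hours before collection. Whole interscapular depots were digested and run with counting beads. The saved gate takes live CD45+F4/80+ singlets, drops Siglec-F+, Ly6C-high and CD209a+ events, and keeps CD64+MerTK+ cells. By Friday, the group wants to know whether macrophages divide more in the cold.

Before calculating anything, I should be clear about whose EdU I am counting. Trouble arises in cold brown fat when F4/80 alone defines a macrophage. Monocyte-derived dendritic cells carry that marker, expand in the cold and appear, from transcript evidence, to cycle much more than macrophages do. Their division can then be credited to the wrong cells.

Our gate, however, requires both CD64 and MerTK and removes CD209a+ cells, along with eosinophils and monocytes. The dendritic cells are already out. I can read EdU in this gate as macrophage DNA synthesis, so I will run the ordinary comparison with the files I have.

1. I will check compensation and acquisition stability, then apply the saved gate consistently to every sample.

2. I will set the EdU threshold from the negative control and hold it fixed across temperatures.

3. For each mouse, I will divide EdU+ macrophage events by all macrophage events. I will record the raw event numbers too, since a percentage based on a handful of cells is unstable.

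4. I will calculate macrophages per depot as macrophage events multiplied by beads added, divided by beads acquired, and then divided by the fraction of the digest stained. Multiplying by the labelled fraction gives EdU+ macrophages per depot.

5. I will compare temperatures with the mouse as the replicate, plotting every animal and reporting each difference with its confidence interval.

If the labelled fraction rises, I will report increased macrophage proliferation. Two hours leaves little time for labelled marrow cells to arrive and mature, so the signal is reasonably read as local. If it stays flat, I will report no detectable increase on day four. Either answer can go to the group on Friday without further staining.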